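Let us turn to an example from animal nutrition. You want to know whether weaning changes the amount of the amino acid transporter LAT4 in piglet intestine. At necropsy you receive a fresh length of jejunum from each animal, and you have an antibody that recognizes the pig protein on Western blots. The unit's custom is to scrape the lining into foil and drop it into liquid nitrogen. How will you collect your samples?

Wash the tissue and lift the villi off intact before you break a single cell. A scraper probably crushes the epithelium into its own coating of mucus and digestive proteases. Freezing only pauses those enzymes, and a fragile transporter can be in pieces before it reaches your gel.

So open the segment, wipe the surface lightly, and cut it small. Shake the pieces through three changes of PBS lacking calcium and magnesium. Next, turn them slowly for half an hour in 2 mM EDTA, which binds the ions that cell attachments need. Move them to fresh PBS and invert, gently at first and then hard, until you see free villi under the microscope. Pellet and rinse those, and make your membranes from them. Stay at 0–4°C throughout, with protease and phosphatase inhibitors.

Remember that this fraction cannot tell you about crypts. Remember also that the support is modest and comes from mice. Rehearse on spare pig gut, adjust the shaking, and check for a full-length band without breakdown products beneath it.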